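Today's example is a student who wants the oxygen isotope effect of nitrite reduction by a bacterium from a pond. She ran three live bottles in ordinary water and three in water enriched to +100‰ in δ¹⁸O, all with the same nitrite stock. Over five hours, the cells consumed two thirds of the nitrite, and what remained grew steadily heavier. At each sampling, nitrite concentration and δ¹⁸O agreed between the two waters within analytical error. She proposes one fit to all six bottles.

She should go ahead with that single fit. Regress nitrite δ¹⁸O on −ln f, where f is the fraction remaining, and the slope estimates the effect. Pooling becomes risky when cells swap oxygen quickly between nitrite and water. Any swapping the model misses can then make fitted effects shift with the label, so you would first fit several graded waters separately. But look at her nitrite. It behaved identically in waters about 100‰ apart, so it took up essentially no water oxygen. Her six bottles are replicates of the same measurement.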